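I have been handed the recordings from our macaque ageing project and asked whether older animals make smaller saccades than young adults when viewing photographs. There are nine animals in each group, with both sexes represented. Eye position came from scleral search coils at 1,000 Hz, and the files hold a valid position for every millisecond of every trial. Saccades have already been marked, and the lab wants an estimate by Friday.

Could the recording itself make one group's saccades look smaller? That can happen when one group loses more samples, because gaps cut saccades short or split them. Even with losses around 1%, I would then report a fit with percent invalid samples as a continuous covariate, whether or not ageing caused the loss. But these coil traces are complete. No saccade has been interrupted, and the covariate would be zero for every animal. I will average amplitude per monkey, fit `amplitude ~ age_group + sex`, and send the group difference with its confidence interval.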